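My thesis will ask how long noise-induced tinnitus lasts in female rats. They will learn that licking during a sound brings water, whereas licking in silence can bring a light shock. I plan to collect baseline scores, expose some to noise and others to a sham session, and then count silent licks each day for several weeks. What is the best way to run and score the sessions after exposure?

The usual first move is to disconnect the shocker so that it can't teach the signal away. Keep it connected. In many exposed rats, tinnitus-like licking outlasts weeks of daily mild, capped, intermittent shock, and shams stay suppressed. When sessions are shock-free and a week or more apart, even shams exceed the baseline cutoff, though few animals have shown this.

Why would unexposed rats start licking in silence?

That isn't settled. Continued shock may maintain their restraint, but daily practice could too, and the spaced sessions lack both. You therefore can't assume that daily practice alone will be enough.

Hold each rat at the lowest current that broke spout contact in training. Punish at most half of silent licks, with a ceiling of ten per session. Give trained shams those same rules and testing days.

The pattern is known in adult males exposed awake in both ears, so check it with your female shams. If they stay within the baseline cutoff of one lick per silent trial in each band, use it. Otherwise, score exposed females against the shams' range at each time point.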